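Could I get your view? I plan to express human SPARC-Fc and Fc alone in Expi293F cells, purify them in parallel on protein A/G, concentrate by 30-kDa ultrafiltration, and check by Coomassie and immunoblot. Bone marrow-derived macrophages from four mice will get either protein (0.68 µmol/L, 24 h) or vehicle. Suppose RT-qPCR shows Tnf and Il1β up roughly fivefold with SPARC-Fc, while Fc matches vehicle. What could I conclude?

Endotoxin deserves consideration because macrophages respond to very little of it, ultrafiltration retains its aggregates, and neither Coomassie nor immunoblot would reveal it. Your dose is roughly 40 µg/ml if calculated per chain, so contamination of a few to a few tens of endotoxin units per milligram could matter.

However, Expi293F cells make no endotoxin. It would have to come from medium, plasmid, resin, buffers or handling, and your parallel Fc preparation shares those sources and the concentration step. Fc matching vehicle is good evidence that the process does not introduce an active amount. To explain your result, endotoxin would have to enter or associate with SPARC-Fc selectively, or be delivered at a much higher dose because a poor yield required far more concentration. With reasonably similar yields and clean reagents, that is the less likely explanation. An endotoxin assay on both stocks is a cheap confirmation, particularly if the yields differ greatly.

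The fusion could also engage Fc receptors differently from Fc alone, especially if it aggregates. The inactive control argues against ordinary Fc binding as the cause, and nothing you describe suggests substantial aggregation. I would pursue this with size exclusion only if the protein precipitates or behaves poorly during concentration.

You could reasonably conclude that SPARC-Fc raises Tnf and Il1β mRNA about fivefold in mouse bone marrow-derived macrophages at this dose and time, and that the activity most likely resides in the SPARC portion. That supports a pro-inflammatory action of extracellular SPARC in vitro. It does not yet identify a receptor, establish an effect at tissue concentrations or show cytokine release, particularly for IL-1β, which also needs processing.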